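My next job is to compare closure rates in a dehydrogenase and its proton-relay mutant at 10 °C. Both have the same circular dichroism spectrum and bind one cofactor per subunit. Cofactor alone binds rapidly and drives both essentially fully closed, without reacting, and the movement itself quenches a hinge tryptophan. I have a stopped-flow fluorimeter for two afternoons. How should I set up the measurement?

Most people would ask whether the mutant is folded, but matching spectra and full cofactor binding reassure me. I also wonder whether the mutation could interfere with generating the signal, much as driving lipid into lysosomes can weaken their acidity and probably hides arrivals from an acid-sensitive reporter. In trapping assays, a relay mutation can slow deprotonation after the trap binds. Saturation can't remove that first-order delay, so one needs a fast trap and agreement on closure constants across different chemistries.

But that requires a trapping reaction, and these proteins need nothing to pull them shut. The quench comes from the motion, with no later chemistry to wait for. I will simply mix each protein with a range of excess cofactor concentrations, fit the fluorescence decays and find the plateau rate. With reopening negligible, I can compare those plateaus directly as closure rates.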